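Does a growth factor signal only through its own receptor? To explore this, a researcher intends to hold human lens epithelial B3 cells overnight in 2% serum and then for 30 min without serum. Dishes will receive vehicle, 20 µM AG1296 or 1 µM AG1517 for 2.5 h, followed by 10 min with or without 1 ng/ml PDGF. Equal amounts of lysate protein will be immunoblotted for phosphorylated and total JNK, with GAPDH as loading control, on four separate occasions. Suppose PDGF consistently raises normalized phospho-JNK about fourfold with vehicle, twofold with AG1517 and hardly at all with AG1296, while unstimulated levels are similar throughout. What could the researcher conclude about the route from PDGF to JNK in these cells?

I start with what each compound blocks. AG1296 inhibits the PDGF receptor kinase, while AG1517, also called PD153035, inhibits the EGF receptor kinase. A fall from fourfold to twofold means that AG1517 removes about two thirds of the increase above baseline, even though no EGF was added.

My first concern is whether AG1517 simply inhibits the PDGF receptor too. One micromolar is well above what the EGF receptor requires, but to explain this result the drug would have to remove a substantial share of PDGF receptor activity. It is highly selective for the EGF receptor family over the PDGF receptor, so I think that unlikely. AG1296 does inhibit relatives such as Kit and FLT3, but it largely spares the EGF receptor, and with PDGF as the stimulus its intended target is much the likeliest explanation.

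I also wonder whether serum withdrawal and 2.5 hours of drug could stress the cells, since JNK responds to stress. A raised baseline could shrink the fold response without any loss of PDGF signalling. However, it would need roughly to double to turn fourfold into twofold, and unstimulated levels are similar throughout. Normalizing to total JNK also accounts for any loss of the protein itself.

I would conclude that PDGF activates JNK in these cells through its own receptor kinase, and that the full response at this dose and time also depends on EGF receptor activity. The likeliest route is transactivation of the EGF receptor downstream of the PDGF receptor, with the remaining response travelling independently of it. The blots do not distinguish that from a supporting role for basal EGF receptor activity, and they do not imply that PDGF binds the EGF receptor. To establish transactivation, I would look for PDGF-induced EGF receptor phosphorylation that AG1296 prevents, while confirming that AG1517 leaves PDGF receptor phosphorylation intact.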